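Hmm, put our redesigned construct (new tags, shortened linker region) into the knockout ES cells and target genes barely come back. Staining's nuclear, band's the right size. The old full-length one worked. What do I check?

My best bet is that a new tag interferes with function, with the shortened linker close behind. Nuclear staining and the right band don't show that the protein can work.

1. A tag may block a DNA-binding or cofactor-binding surface. Move it to the other end, add a flexible spacer of about 15 residues, or restore the old tag.
2. The linker may provide necessary spacing or contain an activation or partner-binding motif. Suspect this first if you removed native sequence. Restore it, then try an unrelated linker of equal length to separate spacing from sequence.
3. Expression may be too low, too high or patchy. Compare with the old rescue and wild-type cells, using an antibody against an unchanged region. Sort for matched levels, and use CAG or EF1a if you're on CMV, which silences in ES cells.
4. Cloning may have introduced a point mutation, so sequence the whole plasmid now.

The quickest way to separate the first two is to make new tags with the old linker, and old tags with the short linker. Run both beside the old construct, the redesign and empty vector, then qPCR three or four targets at your usual time point. If the old construct also fails, thaw earlier cells.

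If both hybrids work, the changes only hurt together, so use either. If neither does, return to the original with one small tag.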